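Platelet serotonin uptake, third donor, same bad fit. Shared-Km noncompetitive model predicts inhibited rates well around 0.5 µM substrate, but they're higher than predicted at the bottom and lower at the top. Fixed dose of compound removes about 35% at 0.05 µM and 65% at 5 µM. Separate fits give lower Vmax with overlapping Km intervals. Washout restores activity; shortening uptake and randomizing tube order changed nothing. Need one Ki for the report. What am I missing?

You're probably missing a second inhibition constant. The shared-Km model forces equal percentage inhibition at every substrate concentration, and yours rises from 35% to 65%. That suggests mixed inhibition leaning uncompetitive. Resting SERT faces outward, but during transport it accumulates facing inward because its potassium-bound return step is slowest. A compound that binds both states but prefers the inward one therefore gains potency with serotonin, though uptake alone can't establish which state yours prefers. The accompanying fall in Km is easily hidden by overlapping intervals, and the same residual pattern in three donors is stronger evidence. Your controls already argue against irreversible block, depletion and order effects.

Refit the untransformed rates globally to v = Vmax × S / [Km × (1 + I/Ki) + S × (1 + I/Ki')]. Share the inhibition constants across donors, give each donor its own Vmax and Km, and weight for scatter that grows with rate. Compare this with your current model by an F test, and check that the residual trend disappears.

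Assuming a Km near 0.5 µM, your percentages put Ki at about 2.5 times your dose and Ki' at about half of it, so alpha (Ki'/Ki) is roughly 0.2. Test the pure uncompetitive model too, since it would legitimately give one constant, but it predicts only about 15% inhibition at 0.05 µM.

The remaining artifact to check is background subtraction, since oversubtracting at high serotonin exaggerates block. Each concentration needs its own blank, for example with 1 µM paroxetine. If the blanks are sound but the constants are poorly defined, run six to eight serotonin concentrations from 0.05 to 5 µM at 0, 0.3, 1, 3 and 10 times your current dose, in parallel and with matched preincubation.

For the report, give both as apparent constants with confidence intervals and call it reversible mixed inhibition, provided the refit agrees. If there is only one box, enter Ki', labeled as the apparent constant at saturating serotonin, and footnote Ki and alpha. If you can't refit in time, give the two percentages with the dose and substrate concentrations. Leave out the shared-Km Ki, because it depends on which concentrations you happened to test, overstating potency at low serotonin and understating it at high.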